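Catalase stirred into diluted manuka honey destroys peroxide, and bacteria may then begin growing sooner. But the enzyme can also shorten the growth delay caused by methylglyoxal, a separate ingredient. Whenever a reagent relieves two restraints, crediting the whole response to one exaggerates its importance.

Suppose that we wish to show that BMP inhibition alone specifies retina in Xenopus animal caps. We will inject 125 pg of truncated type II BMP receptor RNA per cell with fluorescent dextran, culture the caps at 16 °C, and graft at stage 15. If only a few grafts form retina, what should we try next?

Escalating a lone blocker until the response improves risks lifting a second restraint unnoticed. The receptor stands for catalase, BMP for peroxide, and Activin/Nodal–Smad2 signaling for methylglyoxal. The receptor can suppress Smad2 at doses that leave substantial BMP activity, and dual blockade promotes retina in caps. Success at 500 pg could thus be wrongly ascribed to BMP alone.

Published experience is uneven, so measure both pathways before changing the dose. Blot stage 15 caps across 0–500 pg, including 30 and 60 pg, for phospho-Smad1/5/8 and phospho-Smad2. Normalize each to loading and then to the matched control. Raise the dose only while phospho-Smad2 remains within control variation, and lower it if 125 pg already fails. Should no selective dose exist, test dorsomorphin at 10–20 µM by the same standard, avoiding 30 µM, which can also reduce Smad2 activity.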